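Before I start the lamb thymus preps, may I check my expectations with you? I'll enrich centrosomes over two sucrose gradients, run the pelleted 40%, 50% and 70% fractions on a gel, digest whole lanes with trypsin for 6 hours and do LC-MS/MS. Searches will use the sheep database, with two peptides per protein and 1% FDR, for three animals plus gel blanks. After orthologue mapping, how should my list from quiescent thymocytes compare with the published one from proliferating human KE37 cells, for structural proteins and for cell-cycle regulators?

KE37 is a T-lymphoblastic line, so lineage is reasonably matched, and centriole architecture is strongly conserved between sheep and humans. The main biological difference should be in proteins recruited for duplication and mitosis.

Lower sensitivity could mimic that difference, because regulators are often scarce. However, thymus supplies abundant material, and two gradients followed by whole-lane analysis on a current instrument should give depth broadly comparable to the published work. A shortfall large enough to erase the overall pattern is unlikely, and would reveal itself through the loss of low-copy structural proteins too. Individual absences are weaker evidence, especially for something as scarce as PLK4, or where the sheep sequence is poorly annotated.

Lamb thymus also contains a cycling minority, roughly a tenth to a fifth of its cells. That can contribute some regulator peptides, but most centrosomes will still come from resting cells.

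I would expect substantial overlap in structural proteins, including the tubulins, γ-tubulin complex proteins, centrin, CEP135, ODF2, pericentrin and C-Nap1. Duplication and mitotic regulators such as PLK1, Aurora A and mitotic cyclins should be less well represented, though some will probably appear. You will also see extra chromatin, cytoskeletal and ribosomal proteins that co-sediment, which gel blanks will not identify as contaminants.

Go ahead, using enrichment across your fractions to support centrosomal assignments and recovery of scarce structural proteins to gauge depth. Report missing regulators as not detected, and check any important ones by immunoblot alongside KE37 centrosomes before attributing the difference to quiescence.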